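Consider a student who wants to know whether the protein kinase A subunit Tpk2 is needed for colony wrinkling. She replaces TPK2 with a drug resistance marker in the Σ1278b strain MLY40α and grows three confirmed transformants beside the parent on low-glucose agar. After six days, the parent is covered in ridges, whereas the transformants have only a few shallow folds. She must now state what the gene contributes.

Her transformants are double mutants. MLY40α carries a RIM15 nonsense allele, 1216G>T, which barely affects wrinkling alone but greatly strengthens the weak effects of tpk2Δ and mga1Δ. The parental comparison therefore credits Tpk2 with the whole interaction.

She should confirm by sequencing that the partner strain MLY41a has intact RIM15, delete TPK2 there, and compare that knockout with MLY41a on the same plates. Mating types must match because MATα colonies in this lineage are independently somewhat less complex. Restoring RIM15 in her original transformants should also reveal the milder effect of the single deletion.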